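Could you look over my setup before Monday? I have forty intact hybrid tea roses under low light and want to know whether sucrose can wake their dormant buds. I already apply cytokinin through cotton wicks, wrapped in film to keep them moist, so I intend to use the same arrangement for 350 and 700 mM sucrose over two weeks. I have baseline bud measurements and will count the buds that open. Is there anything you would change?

Keep both doses, but change their route. Sugar at 300 mM and above can crystallize on wicks despite wrapping, so you could get a false negative. Instead, take the leaf at each target node, leave its two lowest leaflets, and cut the tip of its central stalk, the rachis. Dip it immediately into a supported 1.5 mL tube of solution and keep it submerged. After a week, cut off 0.5 cm and reimmerse. Feed mannitol controls identically. This advice rests on one cultivar, so check uptake by weighing tubes against an evaporation blank.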